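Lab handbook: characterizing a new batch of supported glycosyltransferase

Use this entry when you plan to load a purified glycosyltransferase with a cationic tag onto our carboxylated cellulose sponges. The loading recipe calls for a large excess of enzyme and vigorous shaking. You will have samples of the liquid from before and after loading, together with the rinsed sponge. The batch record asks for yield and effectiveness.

1. Measure total protein and activity initially (P₀, A₀) and in leftover liquid plus rinses (P₁, A₁). Here, activity depletion gives about twice the protein-based yield and half the effectiveness.
2. Compare A₁/P₁ with A₀/P₀, because sponge-free controls miss losses that need the sponge. If they match, use either yield.
3. If the ratio drops, record both 1 − P₁/P₀ and 1 − A₁/A₀. Call the latter apparent, since missing activity need not be bound.
4. Assay the sponge and divide by [(P₀ − P₁) × A₀/P₀] to compare equal enzyme masses. Enter this as protein-based effectiveness.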